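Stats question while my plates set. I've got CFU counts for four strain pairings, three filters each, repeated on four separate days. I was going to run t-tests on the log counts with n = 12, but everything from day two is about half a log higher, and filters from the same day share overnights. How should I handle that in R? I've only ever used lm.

You can stay with lm: average the filters and include day as a blocking factor. Filters sharing overnights are technical replicates, so you have four independent replicates per pairing, and n = 12 would overstate your precision.

1. Take logs with `d$logcfu <- log10(d$cfu)`. Any zeros need handling as below the detection limit first.
2. Set `d$day <- factor(d$day)` and `d$pairing <- factor(d$pairing)`, or R will treat numbered days as a trend.
3. Average the filters with `m <- aggregate(logcfu ~ pairing + day, data = d, FUN = mean)`.
4. Fit `fit <- lm(logcfu ~ day + pairing, data = m)` and run `anova(fit)`. You should have nine residual degrees of freedom.
5. Install emmeans, then use `p <- pairs(emmeans::emmeans(fit, "pairing"))` for Tukey-adjusted comparisons and `confint(p)` for intervals. Raising 10 to each difference and its limits gives fold changes.

Keep day two. A shift that affects everything equally is absorbed by the day term and doesn't weaken your comparisons. Check with `with(m, interaction.plot(day, pairing, logcfu))`, where the lines should be roughly parallel.

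A mixed model with random effects for day and pairing within day would give essentially the same answer for this balanced design, so it's only worth learning here if you lose a lot of filters. For the figure, show the four daily means per pairing, coloured by day.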